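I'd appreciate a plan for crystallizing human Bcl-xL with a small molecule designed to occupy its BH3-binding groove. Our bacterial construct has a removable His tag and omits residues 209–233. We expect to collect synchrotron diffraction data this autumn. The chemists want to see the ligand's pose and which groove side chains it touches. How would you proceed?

Prepare a clean, homogeneous batch of the construct you already have. It contains the groove your chemists care about, and that domain remains folded and stable without the hydrophobic tail.

The deletion causes trouble when the question concerns activity at a membrane. Anchorless Bcl-xL fails to inhibit IP3R1 at a dose where the whole protein works, and far more of it is needed to stop Bax from permeabilizing liposomes. Such experiments call for full-length protein with a verified tail. You are asking only where a ligand sits in the soluble domain, so the usual shortcut suits you.

Purify on nickel resin, remove the tag and collect the monomer by size exclusion. Confirm that the compound binds, for example by calorimetry or displacement of a fluorescent BH3 peptide. Mix the protein with excess ligand and screen for crystals. Solve the structure by molecular replacement, and inspect the difference density in the groove before building the compound into it.

Report the construct boundaries with the pose and contacts. There is no reason to reclone, so go ahead with the truncated protein.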